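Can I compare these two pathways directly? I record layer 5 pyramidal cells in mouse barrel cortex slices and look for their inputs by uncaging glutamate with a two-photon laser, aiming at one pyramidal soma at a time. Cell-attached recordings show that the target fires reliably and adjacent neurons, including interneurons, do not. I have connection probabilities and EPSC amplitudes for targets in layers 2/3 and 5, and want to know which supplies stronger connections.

**Best answer:** Yes, the usual comparison is appropriate. For each layer, divide the number of connected targets by the number tested, and report the mean unitary EPSC amplitude among connected targets. Exclude direct glutamate responses, check that responses repeat across trials, and account for distance and for cells coming from the same animal.

Layer comparisons can go wrong with one-photon uncaging, where each flash excites a whole cluster of neurons. Parvalbumin (PV) interneurons in the cluster fire first and appear to keep some excitatory neighbors from spiking. The resulting map reads low by a different amount in each layer, and the remedy is to silence PV cells briefly with halorhodopsin around each flash.

However, you stimulate a single soma, and you have verified that it fires while its neighbors do not. There is no early PV volley to cancel the spike you are testing, so silencing would add surgery without benefit. Go ahead with your data, remembering that slicing cuts axons and lowers connection probabilities.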